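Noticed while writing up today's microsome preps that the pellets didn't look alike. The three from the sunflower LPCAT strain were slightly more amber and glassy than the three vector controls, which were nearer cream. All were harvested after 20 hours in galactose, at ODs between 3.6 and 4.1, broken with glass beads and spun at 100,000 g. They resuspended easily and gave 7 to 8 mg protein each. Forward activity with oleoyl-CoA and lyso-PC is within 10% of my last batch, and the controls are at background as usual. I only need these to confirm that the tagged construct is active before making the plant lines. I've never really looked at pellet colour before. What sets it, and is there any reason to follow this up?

There is no reason to follow this up. Your yields are consistent, activity matches the last batch and the controls are at background, so you have shown that the tagged construct is active.

Microsomal pellets normally range from cream to translucent amber, depending mainly on these things:

- Haem proteins and flavoproteins, including those in mitochondrial fragments, supply the yellow-brown colour.
- Tightly packed membranes and ribosomes look glassy, which deepens the apparent colour.
- Lipid and fine cell wall debris scatter light, making a pellet paler and more opaque.

LPCAT itself has no colour, but overexpressing a membrane protein can shift membrane content a little, which could explain why the difference follows the strain. Note the appearance in your write-up, store the spare microsomes in single-use aliquots at -80 °C, and go ahead with the plant lines.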